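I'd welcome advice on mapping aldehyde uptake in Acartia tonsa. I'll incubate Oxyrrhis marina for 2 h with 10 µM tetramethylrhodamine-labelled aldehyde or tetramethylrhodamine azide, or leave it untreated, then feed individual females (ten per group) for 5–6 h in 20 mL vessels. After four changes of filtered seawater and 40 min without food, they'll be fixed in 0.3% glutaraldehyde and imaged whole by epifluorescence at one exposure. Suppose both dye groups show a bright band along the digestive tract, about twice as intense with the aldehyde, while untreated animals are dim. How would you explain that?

I'll follow the dye from the prey onward. During loading, the aldehyde can bind covalently to Oxyrrhis proteins, whereas the azide is held loosely and can leak out. Equal bath concentrations therefore needn't give equal doses. A twofold difference in label per cell would explain the entire result, and that seems easily achievable. Washing and fixation could widen it by preferentially removing unbound azide.

Next the prey enter the gut. Rinsing cleans the outside of the animal, but 40 minutes is only about one or two gut passages, and evacuation slows without food. A little concentrated residue could make a bright band, and whole-animal epifluorescence cannot reliably separate lumen from wall. Dim untreated animals do rule out natural or fixative fluorescence as the main source.

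I would read the band as ingested dye, probably largely in food remnants or on the gut lining, with the aldehyde brighter because more was carried in or retained. It doesn't establish twice the tissue uptake or selective targeting of the gut. I would measure and match fluorescence in washed prey, chase with unlabelled food, allow several hours of clearance, and use confocal sections. An aldehyde excess persisting inside cells would then support tissue retention.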